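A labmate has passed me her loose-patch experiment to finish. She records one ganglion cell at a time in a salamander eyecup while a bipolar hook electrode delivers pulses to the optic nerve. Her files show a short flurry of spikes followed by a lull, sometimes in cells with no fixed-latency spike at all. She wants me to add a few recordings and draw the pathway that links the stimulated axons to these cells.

Excitation after a nerve shock can outlast a gap-junction block that abolishes the subsequent suppression, so the two need not share a pathway. Using a pipette changes nothing about that, and cells without antidromic spikes may still have their excitability altered. I will hold each cell through 150 shocks, wash in 100 µM meclofenamic acid, and repeat, comparing flurry and lull separately with baseline. If only the lull disappears, the drug worked and only the lull gets a gap junction in my diagram. The flurry gets a question mark, with intrinsic excitability as one unproven candidate.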